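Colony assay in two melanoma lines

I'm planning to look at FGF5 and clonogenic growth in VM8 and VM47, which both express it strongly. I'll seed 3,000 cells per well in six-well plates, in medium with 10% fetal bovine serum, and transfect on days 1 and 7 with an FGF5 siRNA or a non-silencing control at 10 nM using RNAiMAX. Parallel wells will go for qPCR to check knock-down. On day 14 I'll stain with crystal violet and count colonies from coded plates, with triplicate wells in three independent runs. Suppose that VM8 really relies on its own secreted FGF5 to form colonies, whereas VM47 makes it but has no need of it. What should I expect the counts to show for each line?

Colony assays were developed for adherent cells that grow from sparse seeding, and standard siRNA protocols for denser cultures read within days. Adherent melanoma lines generally suit the first, but 3,000 cells per well receive more lipid per cell than usual. Toxicity could therefore lower counts, although the non-silencing control carries the same burden and 10 nM is a modest dose. Sequence-specific off-target silencing is not matched by that control, but it would have to impair growth substantially in VM8 while sparing VM47 to mimic the expected pattern. That is possible but unlikely, and a second siRNA would address it.

The method also relies on silencing lasting long enough. Division dilutes siRNA over roughly five to seven days, so the second transfection is well timed. Some recovery between doses would soften the effect, but would hardly erase the growth lost while colonies were being established.

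Finally, knocking down a secreted factor only works if nothing replaces it. Serum supplies many mitogens but little active FGF, and a few thousand cells in roughly 2 mL condition the medium weakly. Cells escaping transfection should mostly support their own colonies.

Given good knock-down in both lines, VM8 should form clearly fewer, and probably smaller, colonies with FGF5 siRNA than with the control, with some surviving because silencing is incomplete. VM47 should give about the same count with either siRNA. Each line should be compared with its own control, since plating efficiencies may differ.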